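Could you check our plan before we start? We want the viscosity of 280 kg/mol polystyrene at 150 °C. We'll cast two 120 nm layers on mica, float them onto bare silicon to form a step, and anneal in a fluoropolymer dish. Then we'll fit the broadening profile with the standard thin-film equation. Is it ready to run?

That equation fixes the velocity at the wall to zero, and a wrong fixed choice distorts whatever remains adjustable. Crystallographers who model zinc where manganese really sits, for instance, get a reduced occupancy instead of an obvious failure.

For your viscosity to be distorted, the melt has to slide on its support. On smooth amorphous fluoropolymer it would: above roughly 100 kg/mol, the slip length levels off near 300–350 nm, on the scale of monomer size times monomers between entanglements. Your fit would then read severalfold low.

But your film rests on bare silicon, the no-slip reference for this measurement, and never touches the dish. Go ahead, fit the ratio of surface tension to viscosity, and convert using the surface tension at 150 °C.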